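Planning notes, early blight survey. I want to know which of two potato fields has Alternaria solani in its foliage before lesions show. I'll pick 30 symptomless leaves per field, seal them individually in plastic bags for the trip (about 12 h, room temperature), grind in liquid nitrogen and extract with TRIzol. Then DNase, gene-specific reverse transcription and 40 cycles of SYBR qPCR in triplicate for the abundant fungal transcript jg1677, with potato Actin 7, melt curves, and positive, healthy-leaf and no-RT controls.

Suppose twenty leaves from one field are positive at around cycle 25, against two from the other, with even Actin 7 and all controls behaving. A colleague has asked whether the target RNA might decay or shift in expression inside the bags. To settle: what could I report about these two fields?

I picture the fungus inside a freshly picked leaf. For the first minutes, little changes. Over the next hours the bag becomes humid, the leaf respires and begins a wound response, and the hyphae carry on feeding. At twelve hours both organisms should still be alive, provided the bags stayed out of the sun. The transcript is being made and turned over inside intact cells until liquid nitrogen stops everything, so wholesale decay is unlikely. Even Actin 7 supports good sample condition, although it reports only on the potato.

Could expression shift? It could, but a tenfold change moves the signal only about 3.3 cycles. Pushing a leaf from cycle 25 to a detection limit around 35 would take roughly a thousandfold fall, and explaining the contrast would require that to happen mainly in one field's leaves despite identical handling. I find that implausible for an abundant transcript.

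I also picture a spore on the leaf surface. In a damp bag it could germinate within hours and perhaps start penetrating, while established hyphae grow a little. That could raise the signal and blur whether a particular leaf was already invaded at picking. However, each leaf is sealed separately, so any fungus it holds came from the field, and half a day allows no new round of spore production and spread.

I would therefore report that A. solani RNA was detected in or on symptomless foliage from both fields, and much more often in one: 20 of 30 leaves (67%) against 2 of 30 (7%). The second field has a low detection frequency and cannot be called free of the fungus. I would state the twelve-hour hold and avoid converting cycle numbers into fungal load or expression at picking, but my colleague's concern does not overturn the comparison.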